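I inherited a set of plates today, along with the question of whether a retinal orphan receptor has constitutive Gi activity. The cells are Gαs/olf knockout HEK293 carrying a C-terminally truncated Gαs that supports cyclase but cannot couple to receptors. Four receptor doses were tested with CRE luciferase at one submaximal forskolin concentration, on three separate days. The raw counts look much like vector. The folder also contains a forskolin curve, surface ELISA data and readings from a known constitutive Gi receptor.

My first concern with level CRE readings is whether something could be offsetting inhibition. That happens when a receptor also activates Gs, so that each added dose pushes cyclase up as well as down. In ordinary cells I would vary the forskolin and disable the pathways one at a time. Here, though, the only Gαs present cannot receive a signal from the receptor. That source of cancellation is gone, and I can analyze this as a standard inhibition assay.

First, I will inspect the forskolin curve. The chosen concentration should lift the signal well above baseline while staying below the plateau, so that a decrease would be visible.

Second, I will check the plate maps for equal total DNA and identical treatment of receptor and vector wells.

Third, I will divide mean receptor luminescence by mean vector luminescence for each dose on each day. Days are my independent replicates, so the confidence intervals will come from those three sets of ratios.

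Fourth, I will put the known Gi receptor through the same calculation. It must fall clearly below one. I also need the ELISA to show that the orphan reached the surface. A failure of either check would make a negative uninformative.

Finally, I will plot the ratios against dose. A reproducible decline would suggest Gi activity and merit confirmation with a G-protein dissociation sensor. If they stay near one and the checks pass, I will write that there was no detectable constitutive Gi activity at these expression levels, and state how much suppression the intervals still allow.

I see no reason to order more forskolin conditions or another cell line. My note will make clear that these plates do not test Gs coupling, ligand responses or what the receptor does in the retina.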